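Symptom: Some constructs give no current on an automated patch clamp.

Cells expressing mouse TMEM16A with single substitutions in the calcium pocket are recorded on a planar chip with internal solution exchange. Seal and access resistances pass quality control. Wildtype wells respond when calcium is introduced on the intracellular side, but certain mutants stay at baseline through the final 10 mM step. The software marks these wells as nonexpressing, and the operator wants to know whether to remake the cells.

Likely cause: The final step tests for expression through the very site that was mutated. Such mutations can move the calcium EC50 from about 1 µM to several millimolar or beyond, and strontium suffers in the same way.

Remedy: Base the expression check on the activator that is most tolerant of the mutations. Do not select it by its strength on wildtype. Cadmium has only about a thousandth of calcium's potency there, but at millimolar levels it opens mutants that stay closed in 10 mM calcium or strontium. The construct needs no cysteine substitution.

1. Make an internal solution of 10 mM CdCl₂, 140 mM NaCl and 10 mM HEPES at pH 7.2. Leave out EGTA and other chelators, and flush out any fluoride-containing solution beforehand. Collect the cadmium waste as hazardous.
2. Run a pilot from 10 µM to 10 mM at +60 mV on wildtype and the worst mutants. Expect little at 100 µM. These concentrations come from excised patches, so use the wildtype wells to establish how long internal exchange takes.
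3. Fit I = Imax/[1 + (EC50/c)^h], where c is the cadmium concentration and h is the Hill coefficient. If the curve does not level off, report the EC50 as a lower bound.
4. Program the calcium steps first and cadmium as the last activator.
5. Exchange back to activator-free solution and verify that the current falls. Include untransfected wells, which should show no comparable response.
6. Score wells that respond only to cadmium as containing functional surface channels with impaired calcium activation. Those cells do not need remaking. Score wells that respond to neither ion as undetermined, especially after long runs that allow rundown.

Limits: The cadmium current may be submaximal, and it does not show that the calcium site is intact. For combined mutations or another channel, screen chemically varied ions first, since cadmium can also act as a blocker.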